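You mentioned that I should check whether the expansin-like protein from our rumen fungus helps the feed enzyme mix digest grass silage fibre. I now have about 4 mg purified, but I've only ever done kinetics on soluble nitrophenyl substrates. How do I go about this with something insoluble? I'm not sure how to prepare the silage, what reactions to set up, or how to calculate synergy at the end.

Run small, mixed suspensions of washed fibre and measure sugar released into the supernatant. Freeze-dry the silage, mill to 0.5 mm, wash with 70% ethanol and then water until the washings contain negligible sugar, and dry again.

Weigh 10 mg into 2 ml tubes and soak overnight in 50 mM phosphate, pH 6.5, with 0.02% azide. Use 1 ml reactions, tumbling at 39°C. First titrate the feed enzymes to find a dose releasing about a quarter of their maximum in 24 hours, leaving room for improvement.

Then run triplicates of buffer, your protein, enzymes, both together, and enzymes plus BSA matching your protein's mass. Try 10, 50 and 150 µg per tube, which uses about 1.3 mg altogether. Include blanks without fibre, because feed enzymes often contain sugars. At 2, 6 and 24 hours, spin, remove 50 µl, boil it and assay with PAHBAH against glucose standards. DNS also works but is less sensitive.

After subtracting buffer and protein backgrounds, divide sugar released by the combination by the sum released by each separately. A ratio reliably above one indicates synergy, but the combination should also beat the BSA control, since even inert protein can help by blocking lignin. If nothing shows, try a lower enzyme dose and other rumen pH values (5.5, 6.0 and 7.0, each with its own controls), since any boost may depend on pH and need not peak where the enzymes work best. Then try filter paper as a simpler substrate.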